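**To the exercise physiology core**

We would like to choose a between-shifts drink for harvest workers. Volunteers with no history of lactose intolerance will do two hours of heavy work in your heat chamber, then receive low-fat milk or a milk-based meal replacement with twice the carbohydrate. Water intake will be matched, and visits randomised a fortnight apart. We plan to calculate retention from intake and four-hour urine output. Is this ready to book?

**Reply**

Most people would ask about carry-over between visits, but a fortnight is ample for recovery.

My concern is that your endpoint encloses more than its name implies. When something unwanted is built into a measurement, the result is too large, and careful replication just makes the wrong figure more precise. Calipers on a small tumor in a mouse's cheek behave this way: they take in normal muscle, and can report a substantial growth where there is hardly any.

Your retained water would include whatever leaves in stool. That share need not be equal across visits, so the crossover won't dispose of it, and you could issue the meal replacement for a benefit that workers never receive.

Please make one addition before booking. Concentrated milk drinks can be malabsorbed after heavy exertion even in people with no lactose history, increasing stool losses enough to cancel or reverse their urine advantage. Have us weigh every stool at both visits, record its consistency, and subtract 75–90% of its mass as water. Symptoms can peak three to four hours in, so follow up about later diarrhoea. We will then report paired results for each volunteer, because a few large losses can dominate the average.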